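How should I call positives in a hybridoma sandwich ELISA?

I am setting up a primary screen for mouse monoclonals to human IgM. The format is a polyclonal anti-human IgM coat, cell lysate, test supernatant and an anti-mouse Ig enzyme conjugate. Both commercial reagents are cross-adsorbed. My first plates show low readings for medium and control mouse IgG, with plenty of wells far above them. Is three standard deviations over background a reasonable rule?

Add a parallel plate coated with F(ab')2 anti-human IgM and developed with protein G-HRP, and call a well an IgG candidate when it is positive on both plates and depends on lysate. The fragment is essential because protein G would otherwise detect the coating antibody.

No cutoff can fix the weakness in your present format. Anti-human IgM sera can bind mouse IgM even when sold as mouse-adsorbed, probably because the adsorbent contains little μ chain. A culture may then give a huge signal merely by making IgM. Neither of your negative controls contains mouse IgM, so both stay low. Protein G avoids the problem by not binding IgM.

Keep the broad conjugate for its better coverage of mouse subclasses, and isotype anything that only it detects. Any IgMs you care about need testing on directly coated antigen. Confirm your final picks against purified antigen and IgM-positive and IgM-negative cells.

Support for this is only qualitative, so see whether your own coat retains a nonspecific mouse IgM when lysate is left out.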